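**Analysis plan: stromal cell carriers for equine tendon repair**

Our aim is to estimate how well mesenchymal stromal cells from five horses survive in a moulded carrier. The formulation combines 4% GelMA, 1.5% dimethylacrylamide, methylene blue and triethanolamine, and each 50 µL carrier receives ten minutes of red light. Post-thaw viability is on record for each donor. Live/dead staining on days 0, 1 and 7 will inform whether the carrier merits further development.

Survival will be estimated from carriers both photocured and washed at 4 °C. Incubation will begin only after two ten-minute washes, each in 3 mL, and a final medium replacement. Fast handling with warm washes would understate the carrier's potential, since newly set gels can retain most of their dimethylacrylamide as free monomer, which is considerably more damaging when warm.

All donors will share one chilling schedule, and stiffness will be measured because precooling may increase it. As the benefit is unproven in equine cells, we will include cold-only and room-temperature controls.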